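An estradiol switch is meant to let plant biologists turn on production of the hormone auxin at will, and see whether cells grow into callus. I read that it can leak enough to promote growth unprompted, so using uninduced cells as the baseline conceals the gain.

The Y512A chloride channel is similarly meant to have one of its two gates stuck open, leaving the other to be studied alone. The stuck gate still closes often, distorting the other's rates. Both tools leave running some of what they supposedly eliminate.

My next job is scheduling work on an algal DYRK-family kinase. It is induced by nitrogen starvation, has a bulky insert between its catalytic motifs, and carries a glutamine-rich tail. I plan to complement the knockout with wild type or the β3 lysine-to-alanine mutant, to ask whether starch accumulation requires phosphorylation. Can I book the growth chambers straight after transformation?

My timetable also rests on an unmeasured zero, and such zeros can conceal working machinery. The lysine mutant is my leaky switch or unstuck gate. If it restored starch, I'd wrongly call catalysis dispensable.

A divergent DYRK can retain roughly half its activity with this mutation, even while acting as a strong dominant negative, and much weaker mutants may show no dominance. Mine may differ, so I need to measure it.

I'll put biochemistry first, comparing lysine, activation-loop and catalytic-aspartate mutants with wild type and a mock preparation, at matched amounts and linear rates. I'll book chambers once I have a stable mutant near background to transform.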